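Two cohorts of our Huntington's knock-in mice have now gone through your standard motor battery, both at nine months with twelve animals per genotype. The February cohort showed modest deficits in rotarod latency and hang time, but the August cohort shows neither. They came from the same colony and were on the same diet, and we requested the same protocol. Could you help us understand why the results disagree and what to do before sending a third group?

The likeliest explanation is a small difference on these tests that twelve animals per genotype will detect only some of the time. Motor changes in many Huntington's knock-in lines are mild at nine months, especially in heterozygotes. For a true difference of 0.8 standard deviations, that group size gives slightly less than a 50% chance of significance.

The first step is therefore to check whether the cohorts really disagree. We would plot individual animals, compare the genotype differences with their confidence intervals, and analyze both cohorts together with genotype, cohort, their interaction and sex. If August points the same way and its interval includes the February estimate, sampling variation is a sufficient explanation.

Next, see which group moved. If the August mutants performed better, compare CAG repeat lengths, which can shift between generations and breeders within one colony, and confirm genotypes from stored tissue. If the August controls performed worse, look at body weight and sex balance, because heavier mice fall sooner in both tests and can mask a deficit in lighter mutants. If both genotypes shifted, testing conditions are more likely. On our side, we should check the records for handler, time of day, acclimation after transfer, rod settings and training, since the same requested protocol does not guarantee identical delivery. We should also count trials reaching the cutoff, which can hide differences.

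Hang time on a grid can also understate impairment, because mice can stay on by keeping still, hooking their hind paws and wrapping their tails. We don't know whether yours do, so we would check videos or film a few. If mutants hold on differently or most mice reach the cutoff, we would pilot a hang from a 3 mm rod, where lifting the hindquarters and traveling demands more strength and coordination.

Please hold the third group until that review is done, and send us the repeat lengths, parentage and any weight or health records. We would then size it from the pooled effect, since February alone may overestimate it. For 80% power, expect about 26 per genotype for 0.8 standard deviations, or 45 for 0.6. Use sex-balanced littermates with a narrow repeat range, one blinded handler and one primary outcome agreed beforehand.

If those numbers are impractical, testing at twelve months or later usually gives clearer separation. If the August animals are still available, retesting them at that age could save you a cohort.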